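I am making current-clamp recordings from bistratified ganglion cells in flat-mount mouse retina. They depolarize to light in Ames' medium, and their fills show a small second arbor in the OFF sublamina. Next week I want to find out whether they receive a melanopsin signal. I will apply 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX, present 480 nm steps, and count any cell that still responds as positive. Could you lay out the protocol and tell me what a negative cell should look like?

Add 1 μM ACET as a final stage, and expect a nearly flat trace from a negative cell only then. In your three drugs, it may hyperpolarize modestly throughout the light and burst at offset.

That second arbor could receive OFF bipolar input. OFF bipolar cells sense cone glutamate through GluK1-containing kainate receptors, which 40 μM DNQX probably blocks incompletely. Some excitation then persists in darkness, is withdrawn by light and returns afterward. Your rule would score this as melanopsin. ACET, a selective GluK1 antagonist, largely removes it.

1. Record each cell in control medium, in L-AP4, after adding D-AP5 and DNQX, and after adding ACET. Include apparently pure ON cells, since L-AP4 can reverse their response.
2. At every stage, give 15-second steps from about 11 to 13.5 log photons/cm²/s.
3. Subtract baseline from the voltage in the last five seconds, following the trace's lower envelope to limit distortion by spikes. Losing the transients does not prove blockade.
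4. Examine the period after offset separately for bursts.
5. Keep other cells in the three drugs for the same total time, so that slow wash-in cannot pass for an ACET effect.
6. Suspect OFF leakage if the response is hyperpolarizing, changes little with intensity and largely vanishes in ACET.
7. Score as positive a depolarization that survives ACET, needs roughly 12 log photons/cm²/s, builds slowly, grows with intensity and decays over many seconds. Use melanopsin staining and tracer coupling to help separate intrinsic from relayed signals.

The evidence for leakage is thin, the receptors' location is inferred, and results differ between labs. Population spike recordings may miss it altogether, so let your own voltage traces before and after ACET decide whether your preparation has it.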